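When a measurement needs something extra to happen, it can stay silent about things that are really there. I've met this twice in my reading.

Small RNA sequencing finds a plant virus best when the host is busily dicing viral RNA. A pool of mostly infected plants can come out negative, possibly because persistent infections provoke little dicing. RT-PCR bypasses that dependence.

In kidney chips, the injury protein KIM-1 reaches the outflow only if cells produce it and clip it from their surface. Certain compounds possibly suppress the clipping, and the damage they do shows up when dead cells are counted.

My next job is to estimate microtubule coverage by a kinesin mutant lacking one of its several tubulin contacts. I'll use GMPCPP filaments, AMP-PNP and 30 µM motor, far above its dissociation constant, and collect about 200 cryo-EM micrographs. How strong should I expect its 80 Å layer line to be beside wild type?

My signal has its own extra condition, so it too could understate what is present. Bound heads correspond to infection or injury, and keeping in register to dicing or clipping. The sites should be nearly full, but losing a contact might let the heads rock. I can't predict whether it will. If they move axially by 15 Å root-mean-square, a simple model gives a quarter of the intensity, which I could mistake for half coverage.

I should therefore expect near-saturated density, with a line that may be weak because it also reports order. I'll take coverage from real-space sums of unselected segments, scaled to tubulin, integrating broadly outside the wall against bare and saturated controls. If density is strong and the line faint, I'll call it disordered decoration, and test that by co-sedimentation in identical buffer and nucleotide, with and without microtubules.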